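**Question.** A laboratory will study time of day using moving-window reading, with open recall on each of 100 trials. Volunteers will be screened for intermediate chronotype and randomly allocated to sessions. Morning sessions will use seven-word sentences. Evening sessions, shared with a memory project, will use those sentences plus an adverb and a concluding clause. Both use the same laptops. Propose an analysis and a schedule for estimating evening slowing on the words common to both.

**Model answer.** Self-selection by early and late risers would ordinarily be the chief concern, but screening and random allocation address it.

More serious is that the overall size of each trial changes together with the factor under study. Participants may adopt one tempo for a whole trial, according to how much it appears to contain. Discarding the additional material during analysis cannot undo its influence on what remains.

Here evening always means longer sentences. Empirically, length pushes reading times down, so real evening slowing could be concealed or reported as an evening advantage. No model can separate two predictors that coincide perfectly.

The essential fact is that unchanged words can be read about 25% faster in extended sentences, although recall is harder and most of the new material follows them. The estimate rests on incidental evidence, and the suggestion that readers budget time from the mask is untested.

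The simplest schedule uses the extended set at both hours. If both sets are needed, assign length randomly within morning and evening, holding trial counts and probes constant. Code short as −0.5 and long as +0.5, code session likewise, standardise trial, and fit the shared words with:

log(RT) ~ session * length + length * trial + (1 | participant) + (1 | item)

Add supported random slopes, and convert the session coefficient b to a percentage with 100 × (exp(b) − 1). Finally, repeat the fit without formerly final words or those directly after the adverb.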